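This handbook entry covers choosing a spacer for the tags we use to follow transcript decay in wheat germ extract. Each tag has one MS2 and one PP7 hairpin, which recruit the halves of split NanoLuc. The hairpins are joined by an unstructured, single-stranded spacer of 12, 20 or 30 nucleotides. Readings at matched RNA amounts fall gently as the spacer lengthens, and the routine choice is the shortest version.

1. Check what joins the hairpins. In a rigid junction, a self-pairing spacer rotates them about 33 degrees per two added nucleotides, so an intermediate length can be dark while a longer one recovers. These spacers are unstructured and hold no fixed angle.

2. Read the decline as an ordinary distance effect, because a longer flexible tether brings the enzyme halves together less often. There is no periodic rebound to search for.

3. Use the 12-nucleotide spacer, since it is brightest at matched RNA amounts. Report signal relative to reporter without RNA to account for background.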